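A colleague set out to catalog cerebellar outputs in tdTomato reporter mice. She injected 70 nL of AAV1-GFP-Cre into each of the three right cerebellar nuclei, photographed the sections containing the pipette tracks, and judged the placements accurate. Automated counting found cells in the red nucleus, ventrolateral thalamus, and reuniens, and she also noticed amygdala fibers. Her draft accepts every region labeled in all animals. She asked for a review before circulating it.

A tiny amount of Cre switches a reporter fully on, so a labeled cell looks the same whichever neuron passed it the virus. The draft assumes that all the source neurons were cerebellar. However, fluid travels readily along white matter, and the superior cerebellar peduncle runs through the parabrachial nucleus. Neurons infected there label their own targets. Photographs of the pipette tracks would miss this, and the same leak can occur in every animal.

The main revision is to examine the peduncle rostrally and the whole right parabrachial nucleus, out to its external lateral part. The vestibular and cochlear nuclei also need inspection. Red parabrachial cells alone settle nothing, since some receive cerebellar input. She should photograph nuclear GFP there, in the injection core, and in ventrolateral thalamus without changing settings. Roughly, dim nuclei fit transsynaptic labeling, whereas nuclei as bright as the core suggest direct infection.

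Next she should score reuniens cells, dense fibers in the right central and basomedial amygdala, and, more tentatively, suprachiasmatic cells as warning signs. Animals with substantial parabrachial infection or strong labeling of these outputs should be removed. For the remainder, she should log trace infection and ask whether each surprising target varies with it.

Every catalog entry then needs comparison with conventional tracing. Regions with known parabrachial input and no established input from the injected nuclei should read "unresolved, possibly leakage" pending independent confirmation, such as retrograde tracing. Her red nucleus and ventrolateral thalamus entries stand. Stray cortical or striatal somata may reflect two synaptic crossings, and area postrema cells may reflect virus in the blood.

Replacement injections should be smaller and more dorsal, at the cost of missing some targets. The route is inferred from limited evidence, and no safe volume or exclusion threshold is established, so she should state her criteria. Finding leakage would leave a cerebellar projection possible but unproven.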